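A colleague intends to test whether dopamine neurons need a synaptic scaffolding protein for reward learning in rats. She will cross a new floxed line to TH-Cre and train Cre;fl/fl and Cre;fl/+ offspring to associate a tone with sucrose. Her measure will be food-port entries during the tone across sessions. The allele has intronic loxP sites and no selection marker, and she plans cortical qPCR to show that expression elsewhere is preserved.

The training protocol is suitable, but the cohort needs fl/fl littermates without Cre. If the engineered gene works poorly throughout the body, homozygotes could learn slowly while heterozygotes are protected by their wild-type copy. Her comparison would then point to dopamine neurons for no good reason.

There is a precedent in the mouse, where one similarly designed Lhx5 allele acts much like a null in the absence of Cre. Whether this rat allele is affected has to be tested. Cortical qPCR will not settle it, since the mouse allele still yields transcript, and a neighbouring region that expresses the gene keeps its markers.

She should train Cre-negative homozygotes and Cre-negative fl/+ rats alongside the planned groups, and stain midbrain sections from all four for the scaffolding protein. Normal staining and learning in Cre-negative homozygotes would support her intended interpretation. Any deficit calls for PCR to exclude a deletion inherited from the Cre parent before she blames the floxed allele.

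I recommend approval with these additions, on the condition that she gives up the dopamine-specific conclusion if homozygotes learn equally badly with and without Cre.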